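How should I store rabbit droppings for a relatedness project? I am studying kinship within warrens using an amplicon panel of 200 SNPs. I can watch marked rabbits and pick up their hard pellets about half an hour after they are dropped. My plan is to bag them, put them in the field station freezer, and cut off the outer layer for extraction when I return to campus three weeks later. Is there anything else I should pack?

Pack wide tubes and your kit's lysis buffer, and get the cells off before you use that freezer. Rabbit DNA is indeed concentrated in the outer layer, but with frozen shavings you might call only about a third of your panel. A fresh wash can come close to tissue.

Prefill each tube with the kit's starting amount (800 µL of CD1 if you use PowerFecal Pro). Drop in a pellet as soon as you find it and shake so that all sides get rinsed, stopping short of breaking it. That agitation is what makes the buffer worthwhile. Fish out the pellet, chill the liquid and get it to −20°C quickly. Bring it home frozen and pipette it straight into the extraction. Your three weeks fits the advised limit of a month.

I can't promise the same performance in rabbits, as there is little evidence across species. Try several pellets per rabbit beforehand, settle on a shaking routine, and compare genotypes and the fraction of loci missing. Don't judge by total DNA, much of which comes from grass and bacteria.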